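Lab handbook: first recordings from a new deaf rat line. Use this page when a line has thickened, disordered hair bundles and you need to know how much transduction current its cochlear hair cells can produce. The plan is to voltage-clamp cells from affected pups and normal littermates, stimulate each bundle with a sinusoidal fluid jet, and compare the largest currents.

1. Keep the drive moderate, because a hard jet can split malformed bundles and lose current.
2. Deliver a burst, a step toward the tallest row, and an identical burst. In immature Gipc3-knockout mouse inner hair cells, this reveals current that the sinusoid alone misses, probably from channels it leaves shut. These rats may behave similarly.
3. Report both currents and the second-to-first ratio, which expresses the gain.
4. Interleave stepless pairs, and repeat a small stimulus before and after. Adopt the protocol if the gain needs the step and the bundle recovers.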